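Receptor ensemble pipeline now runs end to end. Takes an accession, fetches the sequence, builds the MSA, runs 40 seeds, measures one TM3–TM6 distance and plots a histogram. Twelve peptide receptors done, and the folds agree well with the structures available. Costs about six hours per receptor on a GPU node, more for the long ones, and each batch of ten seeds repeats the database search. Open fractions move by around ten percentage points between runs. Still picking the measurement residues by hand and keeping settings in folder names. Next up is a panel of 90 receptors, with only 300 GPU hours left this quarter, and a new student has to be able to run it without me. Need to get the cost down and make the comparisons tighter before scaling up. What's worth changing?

The first change is to build each MSA once, on CPUs, and cache it for every seed. At six hours each, the panel needs 540 GPU hours, so I should aim for 2.5 hours per receptor, leaving 75 for validation and reruns. Timing one cached run will show how close that gets me. Next come trimming signal peptides and disordered termini, while keeping helix 8 and folded extracellular domains, skipping any relaxation, and running all seeds in one job to avoid recompiling.

Cutting every input just after helix 8 also protects the comparisons. AlphaFold 3 can put even a low-confidence tail in the G protein cavity, which may prop TM6 open. How often is uncertain, so I'll check the twelve receptors' unfiltered models and rerun affected ones trimmed to see whether opening changes.

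The ten-point wobble is expected sampling noise. Near 50% open, 40 independent models give a standard error of eight points, 100 give five, and 400 give 2.5. I'll run 40 everywhere, report Wilson intervals, and spend leftover time on fresh seeds for the comparisons that matter. These fractions describe the predictor's preferences, so I won't read them as equilibrium populations.

GPCRdb generic numbering can replace hand-picking, using the same Cα pair throughout, such as 3.50 and 6.34. I'll calibrate the cutoff on active and inactive structures, separately for each receptor class, add an NPxxY measurement for class A, and flag low pLDDT at the measured residues.

The student needs one restartable command, an accession list and a version-controlled config, with seeds, sequence boundaries, residue mappings and software versions saved beside each result. Having them reproduce two trimmed runs unaided will test the handover.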